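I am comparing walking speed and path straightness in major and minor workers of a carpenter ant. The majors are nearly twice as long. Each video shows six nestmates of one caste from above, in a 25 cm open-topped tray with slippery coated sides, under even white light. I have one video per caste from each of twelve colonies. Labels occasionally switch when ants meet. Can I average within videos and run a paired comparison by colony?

Yes, that analysis suits your design. A size difference becomes a worry in overhead tracking when animals walk beneath a close lid. The larger group then has less headroom, and its response to confinement can be mistaken for a biological difference. Your trays are open at the top, so neither caste has a ceiling to respond to, and there is no reason to test different chamber heights.

Calculate mean speed and mean straightness over the six ants in each video. For each colony, subtract the minor value from the major value. Plot the twelve differences and, if they are reasonably symmetric without extreme outliers, use a paired t test with eleven degrees of freedom. Report the mean difference and its confidence interval for both measures.

Occasional switches between ants of the same caste should have little influence on a video's average, which you can confirm by correcting a few clips. Group size and lighting already match, so go ahead and interpret the result as a caste comparison in these trays.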